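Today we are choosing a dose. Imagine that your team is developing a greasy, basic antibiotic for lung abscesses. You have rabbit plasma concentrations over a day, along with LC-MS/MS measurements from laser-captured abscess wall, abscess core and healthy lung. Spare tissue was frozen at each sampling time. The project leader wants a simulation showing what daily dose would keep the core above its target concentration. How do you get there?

A laser-captured sample reports only the drug that survives handling and comes out of the tissue, and that share can differ severalfold between tissues. Feed in raw numbers, and your model treats drug lost on the bench as drug that never arrived. You could pick the wrong site as hardest to reach and recommend far too high a dose.

Wouldn't the internal standard catch this? It arrives at extraction, after the waiting is over, and it was never bound in the living tissue. The same goes for your spiked calibrators.

So first, and most importantly, go to the freezer. For the same rabbits and times, make conventional homogenates of healthy lung and carefully trimmed abscess wall. Test stability in each matrix too, and keep everything cold when you can.

Second, fit both kinds of sample together. For each tissue, write dC/dt = k × (R × Cplasma − C). Here C is tissue concentration, k is the equilibration rate constant, and R is the tissue-to-plasma coefficient. Predict homogenates as C and captured samples as f × C, giving each tissue its own recovery, f. Notice that without homogenates you could estimate only the product of f and R.

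Third, if you cannot isolate the core by hand, borrow f from its closest match, probably the wall, and say that you assumed it.

Fourth, plot both sample types over time, raw and corrected. If they still separate systematically, a constant factor is inadequate. Remember also that hand-cut and laser-cut regions never match perfectly.

Finally, simulate doses using C, including the uncertainty in f, and repeat with other plausible core factors. If the dose changes, tell your project leader, and show which values were scaled. We know too little to take these factors from another drug, so measure your own.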